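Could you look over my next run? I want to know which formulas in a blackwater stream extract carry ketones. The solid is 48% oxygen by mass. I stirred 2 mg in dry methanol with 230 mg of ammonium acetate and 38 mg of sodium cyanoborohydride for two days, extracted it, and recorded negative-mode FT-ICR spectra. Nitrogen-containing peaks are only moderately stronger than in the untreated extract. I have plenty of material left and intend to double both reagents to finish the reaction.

Test lower doses before adding anything. Your sample holds 2 × 0.48 / 16 = 0.06 mmol of oxygen, so you used about 50 equivalents of ammonium and 10 of hydride. Reductive amination of organic matter can peak near 10/2 and lose roughly half its nitrogen-containing signal by 50/10, which then resembles underdosing. The cause is unknown and the evidence is narrow, so find your own optimum.

Run replicates at 0/0, 2/0.4, 10/2 and 50/10. For 10/2, give 2 mg of sample 46 mg of ammonium acetate in 1 mL of anhydrous methanol under argon, then 7.5 mg of cyanoborohydride 30 minutes later. Stir for 48 hours at room temperature and evaporate. Redissolve at pH 2 in a fume hood, since hydrogen cyanide can evolve, and extract.

Keep the dose at which nitrogen-containing signal and extracted nitrogen both peak. For more conversion, extend that reaction to a week, accepting poorer carbon recovery. Search for gains of 1.0316 Da per ketone against your controls, and report an approximate lower bound that includes any aldehydes.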